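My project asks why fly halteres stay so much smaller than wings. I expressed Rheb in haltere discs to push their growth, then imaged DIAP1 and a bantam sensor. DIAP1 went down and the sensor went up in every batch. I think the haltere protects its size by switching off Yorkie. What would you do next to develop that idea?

I would test the switch itself. In wing discs, Rheb lowers both markers without any apparent Yorkie shutdown. Both protect against apoptosis, so a response favoring death could move them together. That evidence is limited and may not transfer to halteres.

Cross in fj-lacZ, ex-lacZ and a minimal diap1 enhancer reporter that responds to Yorkie. Confirm that Yorkie RNAi reduces each in halteres, then compare Rheb with controls. Falling reporters, ideally backed by reduced enhancer binding in chromatin immunoprecipitation, would support your idea. If they stay level, report the DIAP1 and bantam decreases as probably Yorkie-independent.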